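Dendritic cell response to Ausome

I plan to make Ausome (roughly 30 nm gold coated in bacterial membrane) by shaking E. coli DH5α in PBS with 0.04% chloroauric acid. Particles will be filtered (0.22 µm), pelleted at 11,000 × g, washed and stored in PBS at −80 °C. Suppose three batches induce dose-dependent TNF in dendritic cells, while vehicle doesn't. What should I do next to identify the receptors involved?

An E. coli membrane coat will contain lipopolysaccharide and lipoproteins, making TLR4 and TLR2 the leading candidates. Free endotoxin also passes a 0.22 µm filter, so some could accompany the particles. However, soluble material and small vesicles mostly remain in the supernatant at 11,000 × g, and washing dilutes them further. Any remainder carries the same ligands as the coat, so it is unlikely to send you towards the wrong receptors.

Go straight to comparing dendritic cells from wild-type, TLR4-deficient, TLR2-deficient and, ideally, double-deficient mice. For human cells, use TAK-242 and a TLR2-blocking antibody, separately and together. Run full dose curves for all three batches, matched by gold content, because a saturating dose can hide one receptor's contribution. Measure TNF at about 6 hours, together with viability.

Include ultrapure lipopolysaccharide and Pam3CSK4 to verify each defect, an unrelated agonist such as R848 to confirm that the cells still respond, and PEG-coated gold of similar size as the core control. Reporter cells expressing TLR4/MD-2/CD14 or TLR2 can then show whether each receptor is sufficient to detect the particles.

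I would expect the largest loss without TLR4, with TLR2 accounting for much of the residual response. If substantial TNF persists when both are absent, use cells lacking both MyD88 and TRIF to decide whether to pursue other TLRs, such as TLR5 and TLR9, or cytosolic sensors such as NOD1 and NOD2.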